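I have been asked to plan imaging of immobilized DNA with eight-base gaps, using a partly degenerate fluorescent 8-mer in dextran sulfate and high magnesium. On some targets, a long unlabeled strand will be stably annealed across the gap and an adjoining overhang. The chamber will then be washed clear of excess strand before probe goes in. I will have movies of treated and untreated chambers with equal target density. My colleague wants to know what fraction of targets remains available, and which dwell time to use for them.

I will treat the long strand as simply removing sites, keep the untreated dwell time, and estimate availability from the ratio of localization rates.

The setup does resemble one that needs more care. When a short matched competitor is free in solution alongside a partly degenerate probe, in gaps and buffer like these, it can shorten measured dwells without a designed toehold. The evidence is limited and results differ between labs, so anyone using such a mixture should check dwells with and without competitor. It might displace bound probe, or it might prevent quick returns that would otherwise look like one long visit.

Both explanations need free competitor during imaging, and mine will have been washed away. A covered target stays dark, while an uncovered one sees the same solution as a target in the untreated chamber. Whichever explanation is right, it has no bearing here.

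My steps are therefore the usual ones.

1. I will anneal and wash as planned, then image both chambers with the same probe concentration, buffer, temperature, illumination and exposure, so that their counts are comparable.

2. I will fit the dwell distribution from the untreated chamber. If it needs two exponentials, I will report τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the fractions of events in each component.

3. I will count localizations per unit area and time in each chamber and subtract the nonspecific background. Call the corrected rates L for the treated chamber and L₀ for the untreated one.

4. I will calculate the available fraction as L/L₀. Each rate is proportional to the number of open sites multiplied by event frequency per open site and mean dwell. The last two factors are the same in both chambers, so they cancel.

This job needs no competitor titration. I will report L/L₀ as the available fraction and use the untreated dwell time for the open targets.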